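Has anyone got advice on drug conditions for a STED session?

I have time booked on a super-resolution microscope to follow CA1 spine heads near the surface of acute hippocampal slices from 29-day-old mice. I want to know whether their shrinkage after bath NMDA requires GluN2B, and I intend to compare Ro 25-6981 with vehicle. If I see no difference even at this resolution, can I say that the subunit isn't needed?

Best answer: You can't, however sharp the images. In acute slices from mice of that age, NMDA-induced shrinkage requires GluN2B but remains intact in Ro 25-6981, even at 30 µM, which removes half the synaptic NMDA receptor current. Conantokin-G, a competitor at the GluN2B glutamate site, prevents most of it, much as deleting the subunit does.

Start 2 µM conantokin-G or vehicle 40 minutes before acquisition and never wash it out. After your baseline, give a 3-minute pulse of 20 µM NMDA and track the same heads for an hour. In terms of volume, expect a decline near 15% in controls and a few percent with the antagonist.

You may wonder why Ro 25-6981 misses it. One possibility is that, being allosteric, it lowers current while leaving agonist bound and able to signal. Another is that mixed GluN2A/GluN2B receptors, which it largely spares, sustain the shrinkage. Comparing the two drugs won't separate those explanations, but your choice is the same under either. Spend your microscope time on conantokin-G.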